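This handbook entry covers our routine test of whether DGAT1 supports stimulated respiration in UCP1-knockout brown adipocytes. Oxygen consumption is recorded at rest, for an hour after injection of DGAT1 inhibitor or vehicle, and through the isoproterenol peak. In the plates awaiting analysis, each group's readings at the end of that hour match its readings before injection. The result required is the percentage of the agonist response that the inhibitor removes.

The usual calculation measures each peak from the reading just before agonist, which exaggerates inhibition if the drug has already raised respiration. Thapsigargin can do this, and the response must then be measured from before the drug. These plates show no such movement, so the usual calculation applies.

1. Plot and file the complete traces. They document that resting respiration was the same before and after the inhibitor.
2. Subtract the final pre-agonist rate from the peak in each well. With a stationary baseline, this increment equals the total rise from the untreated state.
3. Average the increments by group and calculate 100 × (1 − inhibitor mean / vehicle mean). The vehicle wells define the full response under the same solvent and timing.
4. Check cell viability, because damaged cells also respond weakly.
5. Report the percentage without further correction. A reduction in healthy cells supports a contribution from DGAT1, since none of it can be explained by a raised starting point.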